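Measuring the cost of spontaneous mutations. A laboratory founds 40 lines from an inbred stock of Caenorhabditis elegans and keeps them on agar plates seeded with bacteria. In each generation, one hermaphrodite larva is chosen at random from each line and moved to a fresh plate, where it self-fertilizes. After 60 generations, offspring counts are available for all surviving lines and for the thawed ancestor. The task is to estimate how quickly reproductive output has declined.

Most people would begin by comparing the mean of the lines with the ancestor and dividing by the generations elapsed. Here that is correct.

Serial transfer on agar needs more care when the thing transferred is part of a microbial colony. A colony contains many generations of cells living under different conditions. Repeatedly sampling its starved center can yield slower, hardier lines than sampling its rim, so the entire colony should be suspended and mixed first. These worms, however, pass through one randomly chosen individual in every generation. There is no colony to subsample and nothing to mix.

Proceed with the ordinary calculation. Divide each line's mean offspring count by that of the ancestor assayed alongside it, and average these ratios to obtain w. The proportional decline per generation is (1 − w)/60. Obtain a confidence interval by resampling lines and ancestral replicates. Report any extinct lines as well, since mutations that prevent survival or reproduction are missed by an assay of the survivors.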